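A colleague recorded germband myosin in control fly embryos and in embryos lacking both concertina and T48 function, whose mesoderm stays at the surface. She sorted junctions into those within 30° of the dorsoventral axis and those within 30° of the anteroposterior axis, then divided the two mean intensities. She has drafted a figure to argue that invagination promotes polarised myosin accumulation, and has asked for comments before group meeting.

Dividing one orientation class by another is customary, but the answer depends on which junctions land in each class. Invagination drags myosin-rich junctions towards the dorsoventral direction, so controls can score higher even if no junction brightens. Her figure cannot yet distinguish this from accumulation.

The essential repair is to give every cell a polarity strength that survives rotation. I would redo the work in this order.

First, she should register the movies to the start of extension and confirm that the earliest lateral ectoderm divisions coincide. Time courses of cell elongation, cell orientation and junction orientation will then reveal when the ratio is suspect. If orientations match throughout, it can stand.

Next, she should regress each cell's mean junction intensities, frame by frame, on m + a·cos2θ + b·sin2θ, taking θ from the anteroposterior axis. The strength is A = √(a² + b²). She must calculate it before combining cells, because pooled coefficients cancel in poorly aligned tissue. The main panels should show A and dA/dt, with embryos as the sample units and mean junctional density alongside. Both stocks need equal reporter copy number and identical microscope settings.

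A further panel should show |δ|, where δ = ½·atan2(−b, −a) is the enriched junctions' departure from dorsoventral, together with A·cos2δ. If the stocks separate in A·cos2δ but not in A, her finding concerns alignment.

Finally, she should scramble intensities within cells to see how much amplitude noise alone produces in each stock. She should also set intensity change against length change for junctions lying along the pull. Density rising faster during stretch than in stage-matched unstretched junctions would support her claim. Equal density would suggest that cells are offsetting dilution.

The literature is divided, so she should let these checks decide, and quote confidence intervals that show how large an effect could remain hidden.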